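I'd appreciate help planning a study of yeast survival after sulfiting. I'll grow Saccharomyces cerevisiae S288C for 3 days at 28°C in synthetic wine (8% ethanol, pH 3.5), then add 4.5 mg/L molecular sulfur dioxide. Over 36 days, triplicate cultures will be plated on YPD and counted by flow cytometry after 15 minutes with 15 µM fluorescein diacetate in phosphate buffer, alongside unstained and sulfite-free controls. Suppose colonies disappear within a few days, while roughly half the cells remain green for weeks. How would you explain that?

I'm starting from what each measurement demands. A colony requires sustained division, whereas a green cell needs esterases to cleave fluorescein diacetate and a membrane intact enough to retain the product. Sulfite enters as molecular SO2 at pH 3.5 and disrupts glycolysis and ATP supply, so it could readily stop division while sparing both.

Could I be seeing leftover esterase in dead cells? Enzymes can outlast death, so that might inflate the earliest counts. To explain the whole result, though, half the population would have to keep working enzymes and retain dye for weeks after dying, at 28°C in acidic 8% ethanol. Dead cells should leak, acidify and degrade their proteins under those conditions. I would expect a fading signal, so a large, persistent green population makes this an unlikely main explanation.

I also wonder about background, but the unstained controls cover autofluorescence, and spontaneous hydrolysis over 15 minutes in buffer should give little cell-associated signal. Nor could a few culturable survivors below the plating limit account for half the cells.

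My reading is therefore that sulfite has driven roughly half the yeast into a viable but nonculturable state, with intact membranes and enzyme activity but no growth on YPD, while the rest have probably died. I'd set the green gate with killed cells and report culturable and fluorescein-positive counts separately. Whether these cells can divide again is a further question, which I'd test by raising the pH to lower molecular SO2 and looking for colonies returning faster than rare survivors could multiply.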